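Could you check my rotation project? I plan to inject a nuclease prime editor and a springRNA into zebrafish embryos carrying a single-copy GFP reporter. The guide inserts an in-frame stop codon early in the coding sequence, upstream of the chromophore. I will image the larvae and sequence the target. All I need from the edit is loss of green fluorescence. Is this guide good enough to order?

SpringRNA editing produces a mixture of exact insertions, insertions with copied scaffold, and other indels. That is a problem when only the exact sequence will do, and then a pegRNA with a short homology arm gives several times more of it. You only need GFP to go dark, however. Faulty products that retain the stop codon or shift the frame achieve that just as well as the intended edit. Order the springRNA as designed, inject it, and score loss of fluorescence against uninjected siblings.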